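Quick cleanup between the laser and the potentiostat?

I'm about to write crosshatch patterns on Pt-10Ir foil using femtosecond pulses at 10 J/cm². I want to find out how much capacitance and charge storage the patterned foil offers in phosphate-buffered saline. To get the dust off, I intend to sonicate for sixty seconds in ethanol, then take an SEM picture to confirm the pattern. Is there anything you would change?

Best answer: Replace the bath with a CO₂-snow jet. On that alloy at that fluence, sixty seconds of ethanol sonication snaps off parts of the texture itself, some as long as about 10 µm. Your SEM picture won't warn you, because the remaining surface still looks convincingly rough. To see what went missing, you need pictures of the same spot before and after cleaning.

Divide the crosshatch into segments. Whenever the laser finishes one, spray it with snow, holding the nozzle about 30° from the stage. The visible loose nanoparticles come off, and the shape holds up through short-term cycling about as well as it does after sonication. You also keep more capacitance and generally more charge storage. Whether the reduced breakage accounts for that advantage hasn't been shown.

Snow has its own price: it takes off fragments up to roughly 4 µm, and uncleaned foil generally stores more charge. Since you want the dust gone and care about both electrical measurements, set up the jet before you start patterning.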